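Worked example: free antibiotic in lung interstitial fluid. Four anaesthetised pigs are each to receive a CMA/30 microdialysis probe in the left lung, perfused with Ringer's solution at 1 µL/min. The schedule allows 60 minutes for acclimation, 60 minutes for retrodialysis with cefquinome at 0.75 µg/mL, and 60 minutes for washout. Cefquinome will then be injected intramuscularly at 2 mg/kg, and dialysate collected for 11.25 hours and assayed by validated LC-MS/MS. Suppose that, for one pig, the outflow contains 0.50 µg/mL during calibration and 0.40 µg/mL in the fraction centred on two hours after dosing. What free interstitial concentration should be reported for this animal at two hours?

The dialysate concentration is lower than the tissue concentration because fluid moving at 1 µL/min does not stay in the probe long enough to equilibrate. We therefore need this probe's relative recovery, which retrodialysis provides. Cefquinome crosses the membrane by diffusion, so the fraction lost from the perfusate during calibration estimates the fractional recovery from tissue during sampling, provided the flow rate and probe position stay the same.

During calibration, 0.75 µg/mL enters the probe and 0.50 µg/mL leaves it:

Relative recovery = (0.75 − 0.50) / 0.75 = 0.333, or 33.3%.

Calibration does put some drug into the lung, so could any be left to inflate the later reading? The amount delivered is 0.25 µg/mL × 0.060 mL, or just 15 ng. This small, water-soluble molecule then has an hour of washout and another two hours after injection to diffuse away and be cleared from well-perfused tissue. Any remainder will be negligible beside the drug arriving from a 2 mg/kg dose. Because calibration comes before dosing, there is also no systemic drug to reduce the gradient across the membrane and distort the recovery.

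We can now correct the two-hour fraction:

Free interstitial concentration = dialysate concentration / relative recovery = 0.40 / 0.333 = 1.2 µg/mL.

No correction for protein binding is needed, since protein-bound drug does not cross the membrane. The result is an average over the collection interval and is assigned to its midpoint. Each of the other pigs should have its samples corrected with its own probe's recovery.

For this animal, report a free lung interstitial cefquinome concentration of **1.2 µg/mL at two hours**.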